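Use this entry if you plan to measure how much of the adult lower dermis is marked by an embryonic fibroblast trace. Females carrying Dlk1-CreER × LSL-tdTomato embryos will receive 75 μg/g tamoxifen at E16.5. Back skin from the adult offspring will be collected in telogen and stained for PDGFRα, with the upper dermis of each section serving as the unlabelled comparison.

1. Read the driver name on the cage card. Label extends across the adult dermal layers after efficient E16.5 induction of Lrig1-CreER, but these mice carry Dlk1-CreER, whose label stays in the lower dermis under this schedule.
2. Harvest in telogen as planned, since that is the stage for which the restriction is known.
3. Divide red PDGFRα+ cells by all PDGFRα+ cells in each layer, so that differences in cell density do not distort the comparison.
4. Report the lower dermal fraction for each mouse, using the upper dermis as the expected negative region.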